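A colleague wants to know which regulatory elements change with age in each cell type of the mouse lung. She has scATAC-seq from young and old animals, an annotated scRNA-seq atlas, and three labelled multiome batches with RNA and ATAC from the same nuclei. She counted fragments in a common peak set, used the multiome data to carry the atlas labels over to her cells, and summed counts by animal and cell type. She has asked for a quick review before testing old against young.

I would revisit the labels first, because every age comparison depends on them. Misassigned cells can dilute a real change, or create a false one if their abundance shifts with age.

Peaks are an understandable input, since they retain distal enhancers and the multiome bridge removes any need for features shared with the atlas. Yet gene activity scores can give fewer wrong labels. Most peaks go undetected in any one nucleus, and pooling by gene appears to remove more noise than information. I suggest this rerun.

1. Count fragments over each gene body plus 2 kb upstream, with identical definitions and normalization for the multiome and ageing samples.
2. Keep the bridge, using these scores as its ATAC modality.
3. Code the K atlas labels as Y, with +1 for a cell's type and −1 elsewhere. Fit Y ≈ X_ref B by partial least squares (PLS) on normalized RNA, starting with K components and tuning by cross-validation.
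4. Apply B to the bridge RNA and rescale to obtain continuous scores S. Fit a second PLS model, S ≈ Z_bridge C, where Z is gene activity.
5. Rescale Z_query C and assign each cell its top label.

The evidence for this choice comes from healthy bone marrow and mainly concerns broad types, and the sparsity explanation is untested. She should therefore check it in lung. After mapping the atlas and multiome labels to common categories, she can use each batch as the bridge and predict the other two from ATAC alone, once with genes and once with peaks. She should keep whichever input gives the lower mean of the per-type misclassification rates.

Once the labels are settled, she should return to peak counts for the age comparison, because that question concerns individual elements.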